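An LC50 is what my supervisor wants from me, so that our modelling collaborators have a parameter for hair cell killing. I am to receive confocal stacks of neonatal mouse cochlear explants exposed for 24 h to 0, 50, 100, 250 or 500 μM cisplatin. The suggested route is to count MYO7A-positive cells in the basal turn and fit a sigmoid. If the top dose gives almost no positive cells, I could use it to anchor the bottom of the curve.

That anchor would be wrong. In these explants, 500 μM for a day leaves MYO7A barely detectable with nearly all hair cells still present. The point I would be fixing at zero survival belongs near the top. Lower doses fade the stain too, although there the fading precedes real death, so I cannot simply drop one dose and trust the remaining antibody counts.

I need to ask now for phalloidin and Hoechst on every specimen. Then I can count cells with a hair cell actin profile and an intact nucleus, ignoring MYO7A status, over 100 μm of basal turn in at least four organs per dose. Each mean gets divided by the untreated mean.

This changes the fit as well. Real loss increases up to 250 μM and nearly disappears at 500 μM, which a single falling sigmoid cannot describe. I will send the collaborators structural counts for all five concentrations, fit only 0–250 μM, and quote an LC50 for that range provided loss passes half within it.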